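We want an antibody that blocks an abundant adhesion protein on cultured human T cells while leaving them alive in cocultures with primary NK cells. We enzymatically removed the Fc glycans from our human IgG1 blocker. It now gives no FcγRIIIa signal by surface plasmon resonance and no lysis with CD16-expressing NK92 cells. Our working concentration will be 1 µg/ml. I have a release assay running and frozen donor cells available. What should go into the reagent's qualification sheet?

Titrate the deglycosylated blocker beside its parent using primary CD56+ effectors before describing it as non-depleting. These cells can respond to far less antibody than NK92 cells need. A preparation that passes both your tests may simply be a couple of hundredfold weaker, and could deliver around two-fifths of parental lysis at your working dose. Those estimates come from a different antibody and target, so measure your own.

Rest the effectors overnight and use five per T cell for three hours. Within each of several donors, test both antibodies in tenfold steps from 0.0001 to 1,000 ng/ml. Convert release to percent lysis with 100 × (sample − spontaneous)/(maximum − spontaneous), then subtract the lysis in cocultures given no antibody.

On the sheet, list the concentrations at which the blocker matches that baseline, its lysis at 1 µg/ml, and its shift from the parent at equal lysis. If it kills, test CD16 blockade and check purity, since about 0.5% undigested antibody could explain such a shift. Use a lower dose only if it both spares the cells and still blocks adhesion.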